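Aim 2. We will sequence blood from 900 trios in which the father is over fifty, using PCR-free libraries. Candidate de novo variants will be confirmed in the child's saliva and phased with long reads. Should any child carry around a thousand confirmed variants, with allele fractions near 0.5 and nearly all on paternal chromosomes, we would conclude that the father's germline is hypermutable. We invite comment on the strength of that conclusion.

Review. The claim has two halves, presence in the offspring and absence in the source, and all the confirmation is spent on the first. If the second is wrong, further tests of the first will keep agreeing, because something inherited is just as real as something new.

Here, absence rests on the father's blood alone. A dominant blood clone carrying a deletion would conceal variants that his sperm still transmit. They would be heterozygous in the child, present in saliva and paternal in phase, exactly as the aim describes. A normal germline would be reported as extraordinary.

At about a thousand calls, against the usual 60–70, a somatic deletion in a parent should be the first suspect, although no count is diagnostic. Please add a plot of the calls along the chromosomes. If they concentrate in one region, examine the father there for lost heterozygosity and occasional reads bearing the child's alleles. Resolve any doubt with another of his tissues, where the variants should be heterozygous. Then mask the region and recount. If the remainder suits the parents' ages, the aim must report no evidence of a raised germline rate.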